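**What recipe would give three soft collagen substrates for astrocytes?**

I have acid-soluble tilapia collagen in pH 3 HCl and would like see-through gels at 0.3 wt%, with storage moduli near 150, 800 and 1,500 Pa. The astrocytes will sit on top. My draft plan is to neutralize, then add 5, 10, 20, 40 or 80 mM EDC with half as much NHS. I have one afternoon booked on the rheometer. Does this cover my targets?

**Accepted answer**

Cut the NHS to one tenth of the EDC, mole for mole. That is the key change, because at one half the stiffness stops tracking dose in a way you can interpolate. Skip neutralization too, as it encourages cloudy fibrils.

Your 5 and 10 mM samples would be wasted, since even 10 mM leaves a thin, unstable layer. Try these final concentrations instead:

- For about 150 Pa, use 22 mM EDC and 2.2 mM NHS.
- For about 800 Pa, use 50 mM EDC and 5 mM NHS.
- For about 1,500 Pa, use 100 mM EDC and 10 mM NHS.

Going higher just puts you on a plateau.

Dissolve the reagents in water with NaCl, keeping salt identical throughout. Mix with the collagen on ice, pour promptly, and leave overnight at 25 °C. Give the gels six 40-minute PBS washes, and read G′ at 37 °C after 24 hours.

These recipes rest on one lab's collagen, so adjust them between your own neighboring readings. Check attachment as well, because your cells may need a coating such as vitronectin.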